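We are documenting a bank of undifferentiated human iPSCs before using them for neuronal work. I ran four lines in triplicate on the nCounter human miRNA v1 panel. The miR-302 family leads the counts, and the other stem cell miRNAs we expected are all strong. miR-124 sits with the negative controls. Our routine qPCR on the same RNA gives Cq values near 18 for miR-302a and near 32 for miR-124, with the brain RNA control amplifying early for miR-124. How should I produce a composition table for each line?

You can build the table directly from the panel counts. A background reading for miR-124 matters when the RNA actually contains a lot of it, as can happen with induced neurons on the v1 kit. All other shares are then inflated, and the missing count has to be estimated by qPCR against miRNAs detected on both platforms.

Your qPCR already answers that question. The assay works on brain RNA, yet in your cells miR-124 appears about 14 cycles after miR-302a. Assuming near-doubling per cycle, that is roughly four orders of magnitude lower. Even a sizeable difference in assay efficiency would leave it negligible, and your other expected species are all present.

1. Review the imaging, binding density and control readings for each lane, and set aside any lane that fails quality control.

2. Normalize to the positive controls. Take their geometric mean in each lane, divide the average of those means by the lane's own value, and multiply that lane's counts by the result.

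3. Set a background threshold, such as the mean of the negative controls plus two standard deviations, and apply the same rule throughout.

4. Sum the retained endogenous miRNA counts in each sample, leaving out control, spike-in and housekeeping probes.

5. Calculate each percentage as 100 × miRNA count / sample total, and rank the miRNAs.

6. Report the mean and standard deviation across the three replicates of each line. List miR-124 as below panel background and scarce by qPCR, without substituting a value.

Describe the figures as percentages of detected panel counts, because probes differ somewhat in response. When you later make neurons from these lines, reserve RNA and measure miR-124 by qPCR again, since the present result applies only to the undifferentiated cells.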